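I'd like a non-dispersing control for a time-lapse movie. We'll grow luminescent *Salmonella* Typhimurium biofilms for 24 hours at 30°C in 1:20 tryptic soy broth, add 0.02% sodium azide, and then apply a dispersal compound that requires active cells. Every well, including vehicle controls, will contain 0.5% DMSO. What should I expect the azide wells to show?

Most people would ask about solvent effects, but your matched DMSO accounts for those. I'm more interested in the untested assumption that inhibited means stopped. A sensitive response can run on whatever activity is left, as when plant cells grow extra callus because an inducible hormone gene leaks without its inducer.

Your azide wells resemble those uninduced cultures. A preservative dose probably leaves these bacteria responsive, so your negative control may well disperse, making the compound seem not to need metabolism after all.

For a still biofilm, plan on roughly 6% (w/v) for 2 hours beforehand, maintained during filming. First track luminescence across 0.5–10% and pick the lowest dose that keeps it at background. That much azide is potentially lethal, so use a hood and keep acids away. The biomass should stay put, and washing out the azide should let the compound disperse it again.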